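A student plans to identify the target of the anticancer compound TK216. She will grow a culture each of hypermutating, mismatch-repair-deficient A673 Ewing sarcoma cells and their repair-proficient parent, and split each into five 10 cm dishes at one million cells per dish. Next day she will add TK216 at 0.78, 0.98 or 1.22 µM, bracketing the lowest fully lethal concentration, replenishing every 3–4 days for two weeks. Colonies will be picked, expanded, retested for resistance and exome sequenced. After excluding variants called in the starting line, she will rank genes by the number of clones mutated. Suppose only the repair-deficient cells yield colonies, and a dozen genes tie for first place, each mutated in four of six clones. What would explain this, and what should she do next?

The step I would examine is splitting one culture into five dishes. Besides distributing cells, it distributes the descendants of any resistant mutant that arose beforehand. In a hypermutating line, those siblings share many passenger mutations. Subtracting starting-line variants won't remove them, because a rare lineage is invisible in bulk exomes. Medium changes could also seed satellite colonies, though only within a dish.

Long genes and coding microsatellites can be hit repeatedly without mismatch repair, but those hits should scatter across different combinations of clones. They are unlikely to produce such a tidy tie. The lack of parental colonies fits mutation-driven resistance but says nothing about independence.

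Most likely, four of her six clones are siblings, so the dozen genes represent one event, perhaps one driver and eleven passengers. She should check whether the same four clones carry identical variants, collapse them into one lineage, and compare it with the other two. Then she should repeat selection using separately expanded cultures founded from single cells or small inocula, taking one clone from each, or use barcoded cells. She can rank genes by independent lineages, favouring different missense changes in one protein, and confirm resistance by knock-in.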